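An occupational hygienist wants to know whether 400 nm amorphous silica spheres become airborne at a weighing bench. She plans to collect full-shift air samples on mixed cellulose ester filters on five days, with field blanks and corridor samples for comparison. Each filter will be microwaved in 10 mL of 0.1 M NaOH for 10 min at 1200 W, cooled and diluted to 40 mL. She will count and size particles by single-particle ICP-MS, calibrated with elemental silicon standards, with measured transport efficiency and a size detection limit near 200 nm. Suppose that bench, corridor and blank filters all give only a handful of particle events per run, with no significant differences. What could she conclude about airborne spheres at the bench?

Before interpreting the counts, I would ask whether a sphere caught on the filter could survive to reach the instrument. Hot sodium hydroxide breaks down the cellulose ester, but it is also a standard way of dissolving amorphous silica. Your 0.1 M solution starts near pH 13, and ten minutes at 1200 W is likely to bring it to boiling, or well above that in a sealed vessel.

How much dissolution would matter? A 400 nm sphere reaches your detection limit after losing 100 nm from its surface, or seven-eighths of its mass. That is a large loss, but entirely plausible under these conditions, especially for porous, solution-grown spheres, and attack continues during cooling. You have 1 mmol of hydroxide against probably micrograms of silica, so even allowing for what the filter consumes, saturation will not protect the particles. I would expect most to dissolve or shrink below detection. Their silicon would join the continuous background instead of producing pulses. Aggregation is a lesser concern, since silica is strongly negatively charged in alkali.

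None of your checks would expose this loss. Silicon standards and transport efficiency calibrate the instrument, while blanks reveal contamination. Bench and corridor samples would both fall to blank levels whatever they originally held.

You therefore could not conclude that spheres are absent, or that the bench is no worse than the corridor. The result would be uninformative and could well be a false negative. Before sampling, spike filters with a known number of the actual spheres, run the whole preparation, and compare count and size with an untreated suspension. I expect very poor recovery. Then switch to polycarbonate filters, either examined directly by electron microscopy with elemental analysis or extracted by gentle sonication in near-neutral water, and establish spike recovery before treating any negative result as reassuring.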